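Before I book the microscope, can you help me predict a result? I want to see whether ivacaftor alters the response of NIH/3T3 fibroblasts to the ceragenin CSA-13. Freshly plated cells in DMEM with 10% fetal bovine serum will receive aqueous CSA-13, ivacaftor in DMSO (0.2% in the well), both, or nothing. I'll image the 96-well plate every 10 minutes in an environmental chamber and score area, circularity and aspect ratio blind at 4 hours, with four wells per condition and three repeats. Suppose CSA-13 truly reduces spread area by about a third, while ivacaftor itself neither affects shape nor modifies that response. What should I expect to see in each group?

Freshly plated NIH/3T3 cells attach and spread substantially within four hours, so the measurement captures how far spreading has progressed. DMSO deserves attention because it accompanies ivacaftor but is absent from the other two groups. It can alter membranes and the actin cytoskeleton, but conspicuous shape changes generally require concentrations around a percent or higher. At 0.2%, any area change is likely to be a few percent at most, as a rough estimate, far short of mimicking or cancelling a one-third reduction. Matching DMSO across all wells is an easy refinement.

Serum and plastic also do more than support attachment. Albumin binds ivacaftor strongly, and proteins and surfaces can take up the cationic, amphiphilic CSA-13. This lowers free concentrations, but the assumed CSA-13 effect is taken to apply in this medium, and both CSA-13 groups share those conditions. Binding would limit how widely a negative ivacaftor result could be generalised, without changing this prediction.

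Imaging is similarly benign. About 25 brief transmitted-light exposures in a warm, humidified chamber should scarcely affect spreading, and all groups receive them.

The expected result is therefore two matching pairs. Untreated and ivacaftor-only cells should spread normally, with similar area, circularity and aspect ratio. Cells given CSA-13 alone or with ivacaftor should reach about two-thirds of the control area and be indistinguishable from each other. They will probably also look rounder, with higher circularity and an aspect ratio nearer one, although the area reduction alone does not fix those shape measures.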